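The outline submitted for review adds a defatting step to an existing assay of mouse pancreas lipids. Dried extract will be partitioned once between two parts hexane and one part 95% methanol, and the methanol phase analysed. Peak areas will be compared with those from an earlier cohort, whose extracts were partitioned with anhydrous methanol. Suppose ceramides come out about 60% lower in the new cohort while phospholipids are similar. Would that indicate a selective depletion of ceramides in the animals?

Review: The solvent change alone could produce that result. In this partition, 5% water lowers ceramide signal in methanol by more than half relative to anhydrous methanol. Major phospholipids and hexosylceramides stay mostly in that layer, so the loss looks selective, and steady phospholipids offer no reassurance.

To separate preparation from biology, add deuterated ceramide before extracting one sample, and partition aliquots at 0%, 2% and 5% water. Measure ceramide, standard and triglyceride in each phase. A drop in methanol with a gain in hexane demonstrates partition loss. A drop without that gain calls for a search for handling loss or ion suppression. Use the standard as a correction only if ceramide divided by standard stays constant.

For routine work, begin at 2% water. Expect roughly a quarter less ceramide signal than with dry methanol, in exchange for curbing triglyceride and cholesteryl ester carryover. If fatty extracts need more cleanup, try larger volumes or repeated partitions first and recheck. Prepare both cohorts identically, with the least water that clears enough fat, and compare the animals on those data.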